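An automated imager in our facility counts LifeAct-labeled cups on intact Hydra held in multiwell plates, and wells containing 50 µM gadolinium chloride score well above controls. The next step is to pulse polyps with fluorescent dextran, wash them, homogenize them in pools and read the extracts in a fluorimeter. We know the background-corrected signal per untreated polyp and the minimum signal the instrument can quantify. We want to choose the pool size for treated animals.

A snapshot count of short-lived structures reflects both how often they arise and how long they persist. If cups begin at rate a per animal and last for time L, the imager's count is proportional to aL.

The fluorimeter reads something else. If a fraction f of cups close, each trapping volume v, a short pulse of length t gives a signal per animal proportional to afvt. Lifetime appears only in the first expression, and successful closure only in the second. Doubling L thus doubles the imager's score while adding no cargo.

This matters because gadolinium enriches cups in intact Hydra without detectably increasing filled vesicles after a 20-minute pulse. Set the pool size to the required signal divided by the signal per untreated polyp, and use it for both groups. Pools shrunk by the cup ratio could fall below the quantification limit.

The uptake evidence is narrow and rests on vesicle counts, so check the extracts directly. Pulse and wash both groups in parallel with pH-insensitive dextran, in at least three independent preparations, and use smaller pools only if retained signal per polyp rises.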